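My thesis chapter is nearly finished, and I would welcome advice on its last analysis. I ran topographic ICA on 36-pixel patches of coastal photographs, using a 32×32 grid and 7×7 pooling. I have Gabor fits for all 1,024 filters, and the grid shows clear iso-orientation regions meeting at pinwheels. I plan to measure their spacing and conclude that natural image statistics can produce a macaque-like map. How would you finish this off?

Measuring that grid would probably credit your model with macaque-like domains that disappear in visual space. Unlike V1, it has only local retinotopy, so far-apart regions can assign orthogonal orientations to one image location.

Make your main figure an unsmoothed scatter of fitted centers, with hue cycling over 180° of orientation. Leave out filters whose mean absolute fitting error tops 12.5% of their range.

Next, sort units into equal orientation intervals, trying four, five and six. For an interval holding M units, tile the patch with B equal bins, choosing B close to M. From the bin fractions p, obtain D = Σ p log(pB), skipping empty bins. Find its percentile among 10,000 uniformly random placements of M points there.

An unremarkable D undermines your conclusion, and one below the fifth percentile indicates the opposite of clustering. A large D could reflect uneven placement, so shuffle orientations among the centers too. Confirm that planted domains would be detectable with your units, patch size and plausible scatter. Return to spacing only if clustering holds up.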